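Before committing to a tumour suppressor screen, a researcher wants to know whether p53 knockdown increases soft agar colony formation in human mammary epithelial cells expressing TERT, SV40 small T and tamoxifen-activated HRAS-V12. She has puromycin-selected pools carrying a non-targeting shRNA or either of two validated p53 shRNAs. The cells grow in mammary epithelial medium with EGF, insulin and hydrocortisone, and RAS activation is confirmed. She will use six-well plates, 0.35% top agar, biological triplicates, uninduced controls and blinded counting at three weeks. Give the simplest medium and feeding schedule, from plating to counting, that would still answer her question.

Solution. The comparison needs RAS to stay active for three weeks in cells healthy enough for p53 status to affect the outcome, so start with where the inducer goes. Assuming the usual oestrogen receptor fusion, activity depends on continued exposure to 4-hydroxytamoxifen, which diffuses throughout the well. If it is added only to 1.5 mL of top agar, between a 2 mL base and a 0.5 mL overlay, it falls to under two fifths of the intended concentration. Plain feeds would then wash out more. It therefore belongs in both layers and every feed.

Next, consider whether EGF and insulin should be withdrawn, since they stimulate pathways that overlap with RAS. Knockdown can only show an increase if the induced non-targeting pool forms few colonies. If the supplements let that pool grow despite its p53, giving every pool the same medium would not rescue the comparison. Whether they do cannot be worked out from the design. It has been found experimentally in this one cell system that continuous EGF, insulin and hydrocortisone can raise control colonies enough to mask p53 loss. Leaving all three out for the first three days, with RAS active, tends to lower that background and expose the difference. Three days is a workable duration and may not be the best one.

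She should wash the cells in supplement-free medium and make the base, top agar and overlay without those three supplements, adding inducer or matched vehicle to each. From day 3, she feeds complete medium with fresh inducer or vehicle every two to three days, and counts blind on day 21. A few induced wells of each pool kept in complete medium from the start would show whether the screen needs the withdrawal in her hands.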